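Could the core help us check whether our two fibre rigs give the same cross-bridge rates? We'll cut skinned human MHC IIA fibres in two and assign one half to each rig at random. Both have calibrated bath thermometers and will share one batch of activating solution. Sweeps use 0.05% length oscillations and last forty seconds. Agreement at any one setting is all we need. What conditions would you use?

Variation between fibres would normally be the concern, but splitting each one takes care of it.

We did pause before suggesting our routine cool bath, since a precaution inherited from harsher methods can be needless and can change the thing measured. With fixed ends, a first activation at 15°C and movements as small as yours, IIA fibres generally withstand 37°C. Someone who cooled them to study fatigue could even get the response to phosphate and acidosis backwards.

You, however, are asking only whether two instruments agree. Cooling will certainly slow the kinetics, but it will slow both halves alike, and you're drawing no conclusion about living muscle. Run both rigs at the usual 15°C, with matching sarcomere lengths and frequencies, and examine the paired differences in the fitted rates.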